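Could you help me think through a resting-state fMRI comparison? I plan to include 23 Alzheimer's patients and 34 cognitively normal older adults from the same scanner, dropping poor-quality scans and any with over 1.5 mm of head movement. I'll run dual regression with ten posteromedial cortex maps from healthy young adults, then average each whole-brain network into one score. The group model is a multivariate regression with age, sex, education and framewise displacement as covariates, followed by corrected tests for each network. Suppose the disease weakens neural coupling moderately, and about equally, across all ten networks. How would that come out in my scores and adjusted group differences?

You should see lower average scores in patients across all ten networks, with negative adjusted group differences of broadly similar standardised size. The multivariate test would address that overall reduction, while the corrected tests may pick out only some of the networks.

Dual regression estimates how strongly each voxel follows each posteromedial time course in each person. Weaker coupling lowers those estimates within the network, and averaging preserves a shared decrease while reducing voxel noise. Your covariates don't subtract a person's overall connectivity, so a loss common to all ten networks stays in the group term.

Head movement could imitate this if patients moved substantially more and the artefact survived adjustment. However, you exclude poor scans and large movements, and you model framewise displacement directly. What remains could nudge the estimates, but is unlikely to erase or account for a moderate decrease across every network. Report displacement by group alongside the results.

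With 23 and 34 participants, the standard error of a group difference is roughly 0.27 standard deviations, or a little more after adjustment. A true reduction of 0.5 to 0.8 standard deviations therefore gives t values of roughly 2 to 3, against a Bonferroni threshold near 2.9. If some networks pass and others miss, that is compatible with equal weakening and doesn't establish selective vulnerability. Plot all ten estimates with confidence intervals, and expect them to cluster below zero.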